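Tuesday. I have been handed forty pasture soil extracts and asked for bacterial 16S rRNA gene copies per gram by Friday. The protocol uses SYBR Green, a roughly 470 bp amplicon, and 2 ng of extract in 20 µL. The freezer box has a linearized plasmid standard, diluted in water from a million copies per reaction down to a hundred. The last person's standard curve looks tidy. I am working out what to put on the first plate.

Even my top standard holds only picograms of DNA, against nanograms in the soil wells. At this amplicon length, such sparse wells can amplify worse, inflating my soil counts while the curve stays tidy.

I'll put pUC19, after checking for primer sites, into the shared master mix at 0.05 ng/µL final. Since this rests on thin evidence, I'll also run wells without it. I'll give LinRegPCR the raw fluorescence for baseline fitting, take each well's log10 slope over four to six exponential cycles, and calculate 100 × (10^slope − 1). Those percentage efficiencies must agree between plasmid and soil before I report anything.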